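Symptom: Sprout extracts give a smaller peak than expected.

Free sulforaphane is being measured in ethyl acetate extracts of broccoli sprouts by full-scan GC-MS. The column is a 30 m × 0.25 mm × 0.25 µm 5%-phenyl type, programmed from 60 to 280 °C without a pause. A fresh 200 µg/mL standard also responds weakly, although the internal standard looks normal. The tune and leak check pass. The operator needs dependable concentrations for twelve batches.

The usual first move is to cool the inlet and transfer line. However, a 225 °C inlet at 20:1 split destroys under 1%, and the transfer line can remain at 290 °C. Sulforaphane spends far longer in the column, where heat can turn it into 3-butenyl isothiocyanate (3-BITC).

Diagnosis: Display m/z 113 for the entire run of a pure standard. A broad rise just ahead of sulforaphane, bearing the 3-BITC spectrum, means decomposition in the column. A narrow, early peak means decomposition in the inlet. Inspecting only that early peak can falsely clear the system.

Remedy: Set helium to 1.5 mL/min. After 1 minute at 60 °C, heat at 10 °C/min to 150 °C. Wait 14 minutes, or longer if sulforaphane is still eluting. Finish at 20 °C/min to 280 °C for 10 minutes.

Verification: When the rise has disappeared, calculate percent breakdown from areas as 100 × 3-BITC / (3-BITC + sulforaphane). Aim below 1%, then recalibrate. Column losses are poorly quantified and may vary between instruments, so compare the baseline and internal-standard ratio under both programs.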